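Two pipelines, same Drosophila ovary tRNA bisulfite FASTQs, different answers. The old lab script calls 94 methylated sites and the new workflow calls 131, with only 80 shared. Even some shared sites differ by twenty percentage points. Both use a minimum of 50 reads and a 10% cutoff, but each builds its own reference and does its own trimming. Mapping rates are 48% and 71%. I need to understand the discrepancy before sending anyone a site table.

My best bet is the references and multimapper handling, since reassigning reads among near-identical tRNAs changes both coverage and methylation. Trimming comes next, because leftover adapter loses reads and poorly converted ends inflate calls. Then compare mismatch limits, deduplication and conversion filters. Higher mapping alone doesn't establish accuracy.

First match sites by tRNA sequence and structural position, since introns and numbering can create false disagreements. Check whether the 65 unshared calls simply straddle your cutoffs. Then run one sample through all four trimming and reference combinations with one aligner and caller. If differences persist, trace read IDs at the worst sites.

I'd standardise on mature, CCA-added sequences, including mitochondrial tRNAs, merging those indistinguishable after conversion. Flag positions where merged genes mix C and T, especially 20, since a modified U there (probably acp3U) can read as C. Keep those calls only if retention clearly exceeds the U misreading in a library without bisulfite. Check C38 in Asp, Gly and Val as positive controls. Send sites that agree across replicates, marking pipeline-dependent ones provisional.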